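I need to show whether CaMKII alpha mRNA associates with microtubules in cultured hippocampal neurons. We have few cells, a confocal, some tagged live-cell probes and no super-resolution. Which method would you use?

I'd use RNA-protein proximity ligation, which reports proximity within roughly 40 nm on a confocal and needs few cells. Ordinary colocalization won't do, because microtubules fill dendrites.

1. Deliver CaMKII alpha probes at about 30 nM with streptolysin O for 10 minutes, titrating downward from 0.2 U/mL on spare neurons.
2. Recover for 15 minutes. With the probes already bound, fix to suit tubulin: methanol for 10 minutes, then acetone for two, both at −20°C. Warm 4% formaldehyde in PHEM buffer, then Triton, also preserves microtubules but may give fewer dots, so compare PLA signal and probe retention on spare neurons.
3. Wash, block and run PLA with anti-tag and anti-tubulin antibodies from different species.
4. Count dots per mRNA granule against untagged, scrambled and nocodazole controls, checking that microtubules actually depolymerized. A comparison transcript helps estimate chance proximity.

If delivery damages the neurons, hybridize hapten-labeled probes after formaldehyde fixation instead. If your probes are fluorescent, live tracking of directed, nocodazole-sensitive runs adds good evidence of transport.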